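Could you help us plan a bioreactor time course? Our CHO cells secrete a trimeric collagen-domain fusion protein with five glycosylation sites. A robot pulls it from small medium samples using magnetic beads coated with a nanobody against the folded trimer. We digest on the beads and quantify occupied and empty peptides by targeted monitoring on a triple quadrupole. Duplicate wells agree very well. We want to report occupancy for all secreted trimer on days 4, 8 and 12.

The most important change is to add samples purified through a tag and size exclusion. Your nanobody requires a particular conformation, so the beads can select a subpopulation just as an antibody column can. Such selection can raise apparent occupancy by roughly 20 percentage points or more, including at sites remote from the binding surface. Precise detection and matching wells cannot reveal molecules lost during capture.

I suggest this plan.

1. Confirm that total secreted trimer is the target. If you eventually want only a product purified with this nanobody, the captured fraction is the relevant one.
2. Run at least two independent bioreactors with a His-tagged construct. On each sampling day, draw enough medium to divide between nanobody beads and nickel capture.
3. Elute the nickel portion and collect its trimer peak on a small size exclusion column. Digesting directly on nickel beads would mix in monomers and dimers. Verify the peak by native gel, which supports its size but leaves folding open.
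4. Elute the nanobody portion too, so both receive the same digestion and instrument method. Express each site's occupancy as occupied peptide signal divided by occupied plus empty peptide signal.
5. For every site and day, weigh the difference between routes against the variation between reactors. Keep the five sites separate, because only one might move.
6. Plot the tag-purified trimer as your main time course and identify the purification on every curve. It covers secreted material only.
7. As a cross-check, isolate and measure trimers remaining after nanobody capture. If the beads take a fraction f of trimers, expect overall occupancy to match f × bound occupancy + (1 − f) × unbound occupancy.

Support for the size of this effect is limited, so your paired samples must establish it here. A nanobody blocked by a glycan could even make occupancy read low. Leave older results uncorrected, describe them as nanobody-captured trimer, and mention that vacancy in the full population may be much greater.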